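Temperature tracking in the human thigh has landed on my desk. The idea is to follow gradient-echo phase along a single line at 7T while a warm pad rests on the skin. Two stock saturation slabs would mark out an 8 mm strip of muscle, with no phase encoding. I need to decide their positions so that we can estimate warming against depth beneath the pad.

In human cortex at 7T, stock slabs leave a line broader than their gap, by a set-up-dependent amount. I'll assume thigh behaves likewise, which would mix adjacent muscle into my phase. Phase-encoded images with saturation on and off will show me the half-maximum width and how much centre signal survives. Tightening the gap dims the strip itself, so I'll overlap the slabs only while there is enough signal for stable phase. My plan is to start at +8 mm and work downward until the profile measures about 8 mm.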